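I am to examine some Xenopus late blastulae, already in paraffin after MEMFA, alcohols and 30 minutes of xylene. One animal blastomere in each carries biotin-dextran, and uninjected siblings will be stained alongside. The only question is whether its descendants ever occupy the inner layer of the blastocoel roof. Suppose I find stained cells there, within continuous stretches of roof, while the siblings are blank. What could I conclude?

Blank siblings would dispose of the usual worry about background staining. I also notice a densely packed specimen given a short solvent change, which can leave its interior badly embedded. Yolk probably holds on to alcohol and keeps wax out, which would explain why 12–16 hours of xylene is reported to help these stages. My vegetal masses may well crumble.

For that to mislead me, though, my answer would have to depend on missing or displaced tissue. Losing yolk cannot insert a labelled cell into a continuous roof, and I am claiming neither an absence nor a proportion. I could conclude that this blastomere does contribute to the inner layer. I will cut the blocks as they are, stain as usual and photograph the positive cells among their neighbours, with no reprocessing.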